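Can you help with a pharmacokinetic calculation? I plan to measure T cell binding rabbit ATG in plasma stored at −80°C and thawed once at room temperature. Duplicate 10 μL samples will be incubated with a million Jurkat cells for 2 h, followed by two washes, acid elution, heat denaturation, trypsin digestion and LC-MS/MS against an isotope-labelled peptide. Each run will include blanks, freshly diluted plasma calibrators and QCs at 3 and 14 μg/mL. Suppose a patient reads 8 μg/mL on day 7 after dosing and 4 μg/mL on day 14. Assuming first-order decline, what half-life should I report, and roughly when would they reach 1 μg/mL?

Before we fit anything, let's check that 8 and 4 can be compared. The patient samples have been frozen and thawed, while the calibrators are freshly diluted. If freezing denatured or aggregated the antibody, its binding to Jurkat cells could change, and the labelled peptide would not correct for that because it plays no part in capture.

How large would the effect need to be? If both samples lost the same fraction, their ratio, and so the half-life, would be unchanged. Even a shared 10% loss would move our predicted crossing of 1 μg/mL by only about a day. To distort the half-life seriously, we would need one sample to suffer much more than the other despite identical handling. IgG in protein-rich plasma generally tolerates −80°C and a single thaw well, so we can set this aside. Our QCs at 3 and 14 μg/mL also bracket both readings.

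Now we do the arithmetic. The rate constant is ln(8/4) divided by 7 days, or about 0.099 per day, and the half-life is 0.693 divided by that. Going from 4 to 1 μg/mL takes two further halvings. This extends two weeks beyond our last measurement, so a slower terminal phase would delay the crossing, but nothing here contradicts the first-order assumption.

We should report an apparent half-life of 7 days for T cell binding ATG, estimated between days 7 and 14. We would then expect about 2 μg/mL on day 21 and 1 μg/mL at roughly day 28 after dosing.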